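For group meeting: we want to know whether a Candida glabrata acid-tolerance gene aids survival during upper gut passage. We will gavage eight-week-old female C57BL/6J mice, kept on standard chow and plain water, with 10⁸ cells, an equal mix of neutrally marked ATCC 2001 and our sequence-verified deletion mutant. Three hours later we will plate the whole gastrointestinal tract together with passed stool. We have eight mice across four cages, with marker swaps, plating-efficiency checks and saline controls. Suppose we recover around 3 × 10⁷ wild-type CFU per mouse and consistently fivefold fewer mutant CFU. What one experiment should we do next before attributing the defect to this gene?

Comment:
We should first ask whether a fivefold gap could arise without any difference in survival. Faster transit of the mutant would mislead us if we sampled one segment, but we are plating the whole tract together with passed stool, so cells that move along still get counted. Growth is also a poor explanation. Opening that gap takes more than two extra doublings, which is hard to fit into three hours in a colonized gut, especially when we recover about 60 percent of the wild-type input.

We might wonder whether a mouse stomach is acidic enough to matter, since it is milder than a fasting human stomach and C. glabrata tolerates acid well. That would have complicated a negative result. Here we are supposing a consistent defect, so the passage evidently imposes some stress that separates the strains. Whether it is gastric acid, organic acids or bile is a later question about mechanism.

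Marker costs and unequal colony formation are covered by our swaps and plating checks, while the saline controls address death outside the animal. Each mouse carries both competitors, so consistency across four cages also makes a cage effect unconvincing.

What remains is the history of the mutant itself. Sequencing the deletion shows that we made the intended change, but transformation can also leave an unrelated mutation, an altered chromosome or a mitochondrial defect, and any of these could affect stress tolerance. Swapping markers within that lineage would carry such a change along with it. Restoring the gene in the same isolate separates those possibilities from the deletion.

Our next experiment is therefore ordinary complementation. We will put one copy back at its native locus, under its own promoter, and repeat the same three-hour competition against wild type, with the deletion competition run alongside. If the restored strain returns to roughly equal recovery while the deletion stays fivefold down, we can be quite sure that this gene aids survival during passage.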